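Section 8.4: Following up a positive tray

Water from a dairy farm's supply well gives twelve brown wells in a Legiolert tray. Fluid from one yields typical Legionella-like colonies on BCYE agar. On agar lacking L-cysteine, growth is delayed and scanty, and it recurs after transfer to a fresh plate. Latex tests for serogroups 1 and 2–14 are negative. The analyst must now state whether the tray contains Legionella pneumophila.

The customary response is to reject the isolate on both counts. This is unsafe, because certain environmental strains of L. pneumophila combine weak, persistent growth without cysteine with a lack of latex reactivity. Their prevalence is uncertain, so each case needs identification. When morphology is typical, enter "presumptive L. pneumophila, identification pending," then perform mip qPCR on well fluid or duplicate MALDI-MS on a colony. Either mip detection or an L. pneumophila match scoring above 2.00 confirms the species. Reserve "false positive" for samples whose other positive wells also fail species-level testing.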